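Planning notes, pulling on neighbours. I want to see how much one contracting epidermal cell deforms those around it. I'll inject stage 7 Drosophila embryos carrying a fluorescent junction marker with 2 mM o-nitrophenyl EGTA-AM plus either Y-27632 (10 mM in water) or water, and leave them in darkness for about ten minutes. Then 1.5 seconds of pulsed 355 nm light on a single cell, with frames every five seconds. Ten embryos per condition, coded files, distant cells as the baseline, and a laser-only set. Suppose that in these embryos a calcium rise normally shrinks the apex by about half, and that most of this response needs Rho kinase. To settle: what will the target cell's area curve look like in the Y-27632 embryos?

The AM ester crosses membranes, and esterases then trap it as a chelator that binds calcium. The 355 nm pulse cleaves it, releasing calcium in the target cell. Y-27632 acts further along, inhibiting the Rho kinase that keeps myosin II active. Even after a rough fifty-fold dilution in the embryo, it will be near 200 µM, which is ample and acts within minutes.

Could the drug weaken the trigger instead? It would have to block the esterases, bind calcium or absorb the flash. It is an ATP-site kinase inhibitor with no useful chelating ability and little absorbance at 355 nm, and both groups get the same cage, loading time and light. Calcium release should therefore be comparable.

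The Y-27632 curve will stay close to its pre-flash area, with at most a shallow, slow dip, while water controls fall to about half. I'll normalise each cell to its own starting area, since inhibited apices may begin more relaxed. With so little pull from the target, its neighbours should barely deform.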